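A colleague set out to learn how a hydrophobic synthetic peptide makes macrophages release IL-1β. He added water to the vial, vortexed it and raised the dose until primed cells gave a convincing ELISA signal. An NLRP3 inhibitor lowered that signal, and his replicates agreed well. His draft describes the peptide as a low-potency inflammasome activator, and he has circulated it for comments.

The usual practice of adding water and raising the dose can deliver mostly microparticles. These make a peptide seem weak and can stimulate NLRP3 when engulfed, so both of his claims are uncertain.

He should start again by dissolving dry peptide in neat DMSO, then pilot 0.1–10 µM, watching the low doses and matching vehicle at 1%. He should look for particles at 200× and repeat the inhibition with both stocks. NLRP3 dependence that vanishes with the particles suggests an artefact. Not every lab sees this, which makes his own comparison necessary.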